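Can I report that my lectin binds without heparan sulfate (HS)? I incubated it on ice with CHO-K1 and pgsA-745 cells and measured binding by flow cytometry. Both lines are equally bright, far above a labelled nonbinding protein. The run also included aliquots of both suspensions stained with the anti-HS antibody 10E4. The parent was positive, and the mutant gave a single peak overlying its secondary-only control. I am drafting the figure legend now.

The usual approach is to read equal binding as HS independence, and its weakness is that it takes the mutant's phenotype on trust. Even low-passage stocks can contain HS-positive cells that dominate within weeks. When a fraction f binds like the parent, the gap between the means shrinks to (1 − f) times its true size. That is a concern when the culture was never stained, or was last stained several passages ago.

Your 10E4 tubes settle this. They came from the suspensions used for binding, the parent shows that the antibody worked, and the mutant has no positive subpopulation. With f effectively zero, you have no reason to subclone.

Go ahead with the ordinary analysis. Subtract each line's unstained median from its lectin median and compare the corrected values. Your nonbinding protein addresses assay background, so you can write that the result supports HS-independent binding under these conditions. Keep the claim to HS, since 10E4 tells you nothing about other glycosaminoglycans, sialylated glycans or sulfated lipids.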